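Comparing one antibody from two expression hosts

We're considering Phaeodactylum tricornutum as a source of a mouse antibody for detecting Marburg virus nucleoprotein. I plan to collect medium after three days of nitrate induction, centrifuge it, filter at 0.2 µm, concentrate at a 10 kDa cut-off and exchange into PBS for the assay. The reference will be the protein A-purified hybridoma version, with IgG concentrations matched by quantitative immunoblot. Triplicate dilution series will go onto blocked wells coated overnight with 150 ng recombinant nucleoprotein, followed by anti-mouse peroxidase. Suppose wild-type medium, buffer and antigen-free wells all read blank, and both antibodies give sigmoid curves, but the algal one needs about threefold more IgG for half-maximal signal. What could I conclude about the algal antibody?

The obvious reading is that the alga secretes a functional antibody that recognises the nucleoprotein, with about one third of the hybridoma antibody's apparent activity per unit of IgG. The blank wild-type medium shows that algal components don't generate the signal, and the blank antigen-free wells show that it depends on the antigen.

What could undo the comparison is that only one antibody is purified. A 10 kDa membrane retains other secreted proteins along with the IgG, and blank controls would not reveal something that suppresses binding. To cause a threefold shift, though, those proteins would have to tie up roughly two thirds of the antibody or compete effectively for its epitope, and still do so at the dilution giving half-maximal signal. Phaeodactylum releases fairly little protein into its mineral medium, you have removed the cells and exchanged away salts and small molecules, and there is no reason to expect a specific competitor for this interaction. The antigen is coated and the wells blocked before the sample arrives, so algal proteins cannot compete during coating, and unbound material is washed out before the peroxidase goes in. Antibodies routinely work in this format in serum-containing hybridoma supernatant, which carries far more unrelated protein. Interference from the medium is therefore an unlikely explanation.

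The straightforward reading holds. You can report that the algal antibody binds recombinant Marburg nucleoprotein and is roughly threefold less potent in this ELISA, with the precision of that figure limited by the immunoblot quantification. Describe it as apparent binding activity, since a half-maximal ELISA concentration does not distinguish lower affinity from a smaller fraction of correctly assembled IgG or weaker recognition by the secondary antibody. In practical terms, you have a working detection reagent that needs no affinity purification for this assay and should be used at about three times the hybridoma concentration.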